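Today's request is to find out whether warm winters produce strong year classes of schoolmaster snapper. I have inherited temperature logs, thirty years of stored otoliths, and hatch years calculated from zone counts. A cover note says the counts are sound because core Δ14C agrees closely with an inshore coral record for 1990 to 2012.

A two-year slip would pair every cohort with the wrong winter. If that coral sits above our fish, agreement means ages are too low and hatch years too late, by about (coral − fish)/|slope|. Neither its smoothness nor its inshore position settles the sign.

So first I'll measure 25 to 30 stored adult edges across sites and decades, regress Δ14C on formation midpoint, and calculate the offset. Provided the nurseries share that water, I'll recheck hatch years against this line. A one-year bias may remain, so I'll test whether any temperature relationship survives that shift.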